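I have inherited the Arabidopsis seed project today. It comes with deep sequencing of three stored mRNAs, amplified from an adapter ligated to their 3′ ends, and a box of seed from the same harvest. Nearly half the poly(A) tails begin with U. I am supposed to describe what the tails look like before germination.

Before describing that U, I need to see it another way. Ligation-PCR amplicons can put U level with A at the tail start when other preparations barely show it. Stricter filtering cannot clear these reads, since they all share one history. I will make ribodepleted RNA-seq libraries from the same seed, locate each junction against the genome, and compare U frequency and position per transcript. A few dozen spanning reads should distinguish half from a few percent. Until the methods agree, my description will say that the signal may be technical.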